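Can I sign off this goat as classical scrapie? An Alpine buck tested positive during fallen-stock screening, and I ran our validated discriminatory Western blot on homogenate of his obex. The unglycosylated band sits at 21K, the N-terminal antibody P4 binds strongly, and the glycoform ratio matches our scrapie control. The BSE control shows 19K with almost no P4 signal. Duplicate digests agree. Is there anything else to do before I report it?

Best answer: Yes, you can sign it off. A 21K band needs extra caution when it comes from an inoculated rodent, because some recipients produce 21K even from BSE, and lines sharing a PrP sequence can disagree. In that setting you would compare transmission efficiency in ARQ, VRQ and bovine PrP mice alongside individual blots. Your homogenate came from the buck's own obex, so no recipient has reshaped the pattern. Band position, P4 binding and glycoforms agree, and the controls worked. Report classical scrapie under your normal procedure.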